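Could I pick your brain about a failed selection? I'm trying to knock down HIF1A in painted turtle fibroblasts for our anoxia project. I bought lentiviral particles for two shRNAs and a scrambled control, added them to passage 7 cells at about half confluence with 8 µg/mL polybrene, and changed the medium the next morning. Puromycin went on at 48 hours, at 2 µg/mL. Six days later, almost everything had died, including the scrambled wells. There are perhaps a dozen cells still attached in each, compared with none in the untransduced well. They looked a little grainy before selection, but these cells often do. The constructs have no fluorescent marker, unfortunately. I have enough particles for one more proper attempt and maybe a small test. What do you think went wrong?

My best bet is that too few cells were transduced, especially if you infected at a growth temperature near 26°C. These vectors can work poorly in cool turtle cultures, possibly because their enzymes need mammalian temperatures, so I'd warm the cells to 37°C for the infection only. Death in the scrambled wells argues against HIF1A loss, and a dozen survivors against none suggests that delivery worked occasionally. Titres measured on human cells can also greatly overstate performance in turtle cells, and mammalian promoters may be weak.

Next, selection may have been too early or too strong. Cells grown at cooler temperatures can need longer than 48 hours to build resistance, and your control only shows that 2 µg/mL is enough to kill. Polybrene toxicity comes third, given the graininess, although it is unlikely to explain everything if the cells stayed attached until selection.

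Before spending any particles, run a puromycin kill curve from 0.25 to 2 µg/mL and choose the lowest dose that kills everything in about a week. Alongside it, compare overnight polybrene at 0, 2, 4 and 8 µg/mL at the growth temperature, 30°C and 37°C, since heat tolerance varies. Then borrow or buy a GFP lentivector, ideally with the same envelope and the promoter that drives your resistance gene, and try MOIs of 5, 20 and 50 at each tolerated temperature. Few green cells at day five points to delivery or expression, while plenty under your original conditions implicates selection. If you can't get one, use your spare scrambled particles in a 96-well plate to compare infection temperatures, selecting from day two or day five.

For the real attempt, use the youngest dividing cells you have in smaller wells, which raises the MOI for the same amount of virus. Spin them with the particles at about 800 g for 60 minutes, using the tolerated polybrene dose. Incubate for 12 to 20 hours at 37°C, or whichever temperature gave the most healthy transduced cells, then refeed and return to their growth temperature. Wait four or five days before selecting, and give survivors some conditioned medium. Keep feeding your current survivors, but don't rely on so few founders.

If the pilot stays poor, save the particles and electroporate siRNA or a piggyBac shRNA construct. Check too that both shRNAs match painted turtle HIF1A, since those designed against human or mouse often won't.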